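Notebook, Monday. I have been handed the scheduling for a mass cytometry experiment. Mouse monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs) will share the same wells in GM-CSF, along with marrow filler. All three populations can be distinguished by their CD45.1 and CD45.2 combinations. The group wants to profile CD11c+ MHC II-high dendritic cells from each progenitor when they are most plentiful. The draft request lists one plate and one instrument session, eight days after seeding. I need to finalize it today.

Two different progenitors share these wells, and each keeps its own pace even in mixed culture. MDP-derived dendritic cells (DCs) peak by about day 7, but GMP-derived DCs peak after the second week. A single day 8 session would make the GMPs look unproductive, whatever instrument I use.

So I need enough wells for three weeks. I will seed 500–1,000 progenitors with 50,000 filler cells per well and replace half the GM-CSF medium every three to four days. I will collect replicate wells by gentle pipetting on days 7, 14, 17 and 21, expecting the best GMP harvest around days 16–21. That estimate leans on one laboratory's experience, so my counts will decide.

For each donor, yield is live cells counted at harvest × donor fraction × DC fraction within that donor.

I will include CD32b, checking that our Fc block does not mask it. Late GMP-derived DCs should be mostly positive, but day 21 MDP-derived DCs express it too, so CD45 must assign origin. I also need same-day comparisons, since comparing peaks confounds origin with culture age.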